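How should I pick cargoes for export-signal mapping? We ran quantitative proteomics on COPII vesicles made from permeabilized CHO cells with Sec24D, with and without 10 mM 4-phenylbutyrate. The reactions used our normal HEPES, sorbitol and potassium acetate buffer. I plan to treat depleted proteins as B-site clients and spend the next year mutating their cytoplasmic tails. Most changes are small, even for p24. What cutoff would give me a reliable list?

Repeat the budding in chloride buffer before setting any cutoff. Standard buffers contain over 100 mM acetate, which binds the B-site arginines that recognize export signals and 4-phenylbutyrate. It could reduce client packaging in your controls and blunt the drug's effect, so real clients may be missing from your list. No threshold will reliably recover them.

1. Prepare 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2. You can omit sorbitol with digitonin-permeabilized cells.
2. Use this buffer for the last membrane wash, resuspension, coat protein stocks and reaction. Give controls NaCl to match the drug's sodium. Changing only the reaction mix leaves acetate coming in with the other components.
3. For every 100 µL, use cells containing 25 µg protein, 2 µg Sar1, 2 µg Sec23/24D, 4 µg Sec13/31, 0.2 mM GTP, 1 mM ATP and an ATP-regenerating system. Stop after 10 minutes at 37°C to limit post-ER material.
4. Run replicates of untreated, 10 mM drug, Sec24D L750W and coat-free reactions. The mutant defines complete blockade.
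5. Blot a pilot before paying for mass spectrometry. Expect the drug to roughly halve p24 and ERGIC-53. Assess membrane integrity with ribophorin I and the coat-free sample. Avoid calnexin, BiP, GRP94 and ERp57 for this, since blockade increases their corrected packaging.
6. Divide each protein's treated/control ratio by the mean ratio of syntaxin 5, membrin, Erv46 and Rer1, checking that those four agree. Otherwise, reduced vesicle yield will make unrelated cargoes look like clients.
7. Set your cutoff from the replicate scatter, and prioritize proteins depleted by both drug and mutation. Some may depend on a cargo receptor rather than bind directly.

The extent of acetate's interference in budding has not been established. Adding acetate reactions at equal ionic strength to your pilot, with and without drug, will show how far you can trust the original dataset.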